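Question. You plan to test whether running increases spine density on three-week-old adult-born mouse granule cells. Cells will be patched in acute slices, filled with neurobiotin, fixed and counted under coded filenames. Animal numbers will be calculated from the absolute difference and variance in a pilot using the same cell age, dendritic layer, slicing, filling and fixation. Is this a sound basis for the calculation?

Model answer. Observer bias is the obvious concern, but the files are coded.

A subtler issue is that an effect size is being borrowed for cells handled alive, which can change before they are measured. Young granule cells can show about 45% fewer spines after slicing and bright filling than after perfusion fixation, possibly through retraction, unlike the gains in sliced CA1. The drop appears proportional, preserving ratios while nearly halving differences. A perfusion-fixed pilot could therefore leave a slice experiment underpowered.

That error requires a change of preparation between pilot and experiment. Here they match, so any shrinkage is already in the estimate. Use the pilot's difference and variance in an ordinary power calculation, with no correction factor.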